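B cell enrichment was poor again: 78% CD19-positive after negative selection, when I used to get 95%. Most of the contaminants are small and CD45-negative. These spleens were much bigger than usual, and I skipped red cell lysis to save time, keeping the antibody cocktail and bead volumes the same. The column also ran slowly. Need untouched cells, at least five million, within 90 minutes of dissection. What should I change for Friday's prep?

Put the red cell lysis back and scale the reagents to your cell count. Small CD45-negative cells are almost certainly erythroid, and big spleens carry many more of them, probably enough to exhaust your cocktail and overload the column.

On Friday, lyse each spleen in 3 to 5 mL of ACK for about two minutes at room temperature, quench with cold buffer, spin at 300 g for five minutes and filter through 40 µm mesh. Count, then take only 40 to 50 million nucleated cells, which should comfortably yield five million B cells. Use the kit's volumes for that number, degassed buffer and a column with capacity to spare. Lysis adds about ten minutes, so you should finish in roughly 70.

Enlarged spleens often contain nucleated erythroid precursors that survive ACK, so check that your cocktail includes anti-Ter119. If it doesn't, add biotinylated anti-Ter119, provided your beads bind biotin. Stain a little of the product for CD19, CD45 and Ter119 to confirm what remains.

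If purity is still low, add fresh beads and pass the cells over a new column, which takes about 20 minutes and leaves them untouched. Should you want antibody secretors, check for anti-CD43 in the cocktail, since it removes plasmablasts. If the enlargement was unexpected, mention it to your animal facility.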